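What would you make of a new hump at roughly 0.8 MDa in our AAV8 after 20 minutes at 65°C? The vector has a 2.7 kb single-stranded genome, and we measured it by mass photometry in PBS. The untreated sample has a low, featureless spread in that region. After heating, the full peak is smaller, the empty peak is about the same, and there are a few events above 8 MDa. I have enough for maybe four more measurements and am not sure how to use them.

My best bet is released genome. A 2.7 kb single strand weighs about 0.83 MDa, and the hump appeared as the full peak shrank. The match is only approximate, because DNA reads somewhat differently on a protein calibration and sticks poorly to bare glass, so the hump's area won't tell you how much escaped.

The other real candidate is capsid fragments or small clusters of unfolded protein. Clean ejection should increase the empty peak, so yours suggests that some capsids also broke up, aggregated or stuck to the tube. The events above 8 MDa fit aggregation, and large aggregates can go uncounted. Compare absolute counts at matched dilution, since losing fulls raises percent empty without making any new empties.

The featureless spread in the untreated sample is probably background from capsids briefly touching bare glass. Heating above about 60°C tends to make AAV8 stick and lowers that background, so don't subtract the untreated trace. To check, replot both runs with negative masses and see whether the mirrored spread and capsid unbinding fall together.

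I'd spend the first two measurements on a nuclease test. Heat one aliquot as before, cool it, add MgCl₂ to 2 mM and split it. Give one half Benzonase at about 50 U/mL and the other the same volume of enzyme buffer, then hold both at 37°C for 30 minutes. Measure at identical dilutions, around 10¹¹ capsids/mL. If the hump vanishes only with enzyme, it's DNA. If the large events go too, DNA was probably holding those aggregates together. Watch for more empties as well, since ejected DNA can stay tethered and keep a capsid at full mass until digested.

Use the third on unheated vector given the same nuclease treatment, which provides a matched control for the capsid peaks and shows anything the enzyme contributes. Run buffer and enzyme blanks first, since they cost no vector.

Let the result decide the fourth. If the hump digests, try 55°C for 20 minutes to bracket the onset, or repeat 65°C if you need a replicate more. If it survives, check that the enzyme digests some spare DNA in your PBS, because salt and phosphate slow it, then repeat with more enzyme if needed. A hump that resists working nuclease is probably protein, but confirm by negative-stain EM or sedimentation velocity before reporting fragments.

Keep a microlitre or two of heated and unheated sample for a SYBR Gold reading, which would confirm DNA release independently.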